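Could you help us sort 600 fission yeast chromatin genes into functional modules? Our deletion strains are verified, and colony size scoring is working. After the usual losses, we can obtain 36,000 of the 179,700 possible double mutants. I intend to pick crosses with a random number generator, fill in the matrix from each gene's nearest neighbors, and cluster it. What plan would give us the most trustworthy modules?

Change the crosses first, because your clusters will rest mostly on imputed scores. Under random scattering, the partners two genes share shrink with coverage squared, leaving 600 × 0.2² = 24. That probably makes neighbor selection noisy.

With half or more unmeasured, a common reference panel can work better. Cross 61 randomly chosen genes against everything, including each other, giving 61 shared partners. Hold out roughly 1,300 random remaining pairs to test the imputation. The benefit varies between labs, so check that predictions correlate with those measurements before you cluster.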